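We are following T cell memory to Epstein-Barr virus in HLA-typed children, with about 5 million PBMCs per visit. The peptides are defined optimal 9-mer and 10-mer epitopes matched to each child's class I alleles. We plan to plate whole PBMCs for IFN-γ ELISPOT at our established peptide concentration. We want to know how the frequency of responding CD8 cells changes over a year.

A spot records secretion without identifying the cell. With 18-mers, either CD4 or CD8 cells could be responsible, so attribution requires separation. Scarce blood then favors plating both fractions of one anti-CD8 bead selection, with tenfold less peptide for the unbound CD4 cells.

These peptides, however, are optimal class I epitopes. They load directly onto class I molecules, so the responding cells are essentially CD8 cells, and separation adds little. Plate whole PBMCs at the established concentration, subtract the negative control, and compare spots per million PBMCs across visits.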